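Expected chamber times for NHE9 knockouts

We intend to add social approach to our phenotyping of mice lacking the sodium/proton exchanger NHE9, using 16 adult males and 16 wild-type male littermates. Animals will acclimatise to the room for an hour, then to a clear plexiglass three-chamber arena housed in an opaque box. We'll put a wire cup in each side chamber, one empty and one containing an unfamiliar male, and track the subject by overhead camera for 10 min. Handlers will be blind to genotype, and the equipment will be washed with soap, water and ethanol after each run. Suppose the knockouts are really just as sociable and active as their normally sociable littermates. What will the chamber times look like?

Let's draw three boxes and share 600 seconds among them. A normally sociable mouse explores both cups but keeps returning to the occupied one, using the centre mostly as a corridor. We have stipulated equal sociability and activity, so something else would have to intervene for the genotypes to separate.

Suppose we got a misleading result despite blinding and cleaning. Neither would reveal that one end of the arena is more attractive, perhaps because it is dimmer or quieter. With the stranger always at that end we would exaggerate the preference, and with him always opposite we would shrink it. To erase it, though, the side bias would have to rival the social pull, roughly 100 to 150 seconds. Our opaque box screens out room cues, both sides have cups, and washing limits scent carryover, so a shared bias that large is unlikely. Individual side preferences mostly add scatter, and a common one would affect both genotypes alike. Alternating the stranger's side within each genotype takes care of it.

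We might also worry that being in a chamber isn't the same as investigating its occupant. A mouse could sit there grooming. But to produce a false group difference, the knockouts would need a substantial, separate difference in where they linger, and nothing here suggests one.

So we expect both groups to spend the most time with the stranger, less with the empty cup and the least in the centre. As rough estimates, that means 300 to 350 seconds on the social side, 160 to 210 on the empty side and 70 to 110 in the middle. A few individuals may favour the empty side, but with 16 per group we should see a clear social preference in each, overlapping distributions and no meaningful genotype-by-chamber interaction.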